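A rapid test strip is meant to reveal a target by tagging it with gold-labeled antibody and catching it at a line. When the same antibody does both jobs, extra gold reagent can make the line fainter, probably by covering the sites needed for capture. In general, something added to improve detection can take a place that the intended partner needs.

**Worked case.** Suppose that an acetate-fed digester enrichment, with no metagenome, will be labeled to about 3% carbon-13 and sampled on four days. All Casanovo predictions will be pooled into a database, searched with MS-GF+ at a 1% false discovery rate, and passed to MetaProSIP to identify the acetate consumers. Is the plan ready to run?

Here too, generosity creates rivals for one place. The spectrum corresponds to the target, the true sequence to the capture antibody, and surplus predictions to the excess gold reagent. Unfiltered predictions can be wrong about ten times as often as right, and some are same-mass variants that outscore both the real peptide and the decoys. Consumers will therefore lose labeled peptides to other taxa or to none.

The plan needs a filter before the search, since removing bad matches later cannot return their spectra to the correct sequences. Unlike the strip's reagent, the database must be cut selectively. Begin with predictions scoring above 0.99, searched as intact peptides. Repeat the entire search at neighboring cutoffs, and adopt the one yielding the most labeled peptides that appear in at least two samples and match plausible reference proteins.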